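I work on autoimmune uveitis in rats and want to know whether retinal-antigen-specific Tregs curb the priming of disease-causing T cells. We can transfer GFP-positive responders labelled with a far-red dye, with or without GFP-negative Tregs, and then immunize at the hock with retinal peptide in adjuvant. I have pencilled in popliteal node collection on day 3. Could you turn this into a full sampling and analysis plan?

Taking the draining node once is customary, but it shows only the cells that stayed. Divided responders leave control nodes, whereas specific Tregs appear to retain them. Working Tregs could therefore give you higher counts and dimmer dye. The essential change is to follow several sites over successive days.

1. Run a pilot with responders only. Locate early division, arrival in the spleen and the fall in node counts.
2. Harvest both groups daily across that window, provisionally days 3, 4 and 5, using at least three to five rats per group each day.
3. Collect popliteal node, spleen, a non-draining node and, where feasible, eyes, which responders may reach later. Use beads to obtain absolute counts of GFP-positive responders.
4. Compare dye profiles for each site and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ counts cells in generation i. It cannot correct for emigration. Skip it if divided or undivided cells are too scarce to fit. Resolution ends by about nine divisions, so late samples can understate suppression.
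5. Include Annexin V and a viability stain to assess death. For a Th1 response, add CXCR3, since poorer homing could also lower eye counts.
6. Interpret everything jointly. Reduced dilution with fewer responders across sites and unchanged apoptosis supports restrained proliferation. More divided cells in the node with fewer in spleen and eyes suggests retention. Node counts that climb with Tregs while falling in controls suggest delayed exit.
7. Add groups with and without Tregs given FTY720 daily from just before immunization to block egress. Confirm that divided responders are nearly absent from the spleen. Any remaining proliferation deficit is hard to attribute to exit.

Retention has been inferred from cell distributions in just one mouse infection model, and the paired drug check is untested there. Let your own time course establish the timing and size of the effect.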